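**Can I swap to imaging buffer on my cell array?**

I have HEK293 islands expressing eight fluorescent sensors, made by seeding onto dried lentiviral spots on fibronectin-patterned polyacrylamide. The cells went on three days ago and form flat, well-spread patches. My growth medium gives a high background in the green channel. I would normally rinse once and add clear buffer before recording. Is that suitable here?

**Best answer:** Yes, go ahead. Rinsing is a concern at seeding, either just before cells are added or just after they attach. At that stage it can mix constructs between islands, possibly by shifting dried vector or loosely held cells, although the evidence is only qualitative.

Your cells have been there for three days, so the array is established and tolerates medium exchange and perfusion. Remove the medium, rinse gently with warm imaging buffer, refill and record. Do it today, because by day four HEK293 cells form mounds that detach easily.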